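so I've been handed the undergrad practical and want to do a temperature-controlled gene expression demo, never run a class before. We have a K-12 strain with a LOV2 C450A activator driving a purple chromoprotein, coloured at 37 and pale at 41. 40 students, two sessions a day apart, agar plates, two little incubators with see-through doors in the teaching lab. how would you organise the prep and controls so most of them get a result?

I'd have 20 pairs each streak two plates in session one, one for 37 °C and one for 41 °C, then score them the next day. Most of your success will come from rehearsing the whole thing two weeks ahead in those same incubators, with the same timing.

Four degrees is a narrow gap for small incubators, so put a thermometer in water on each shelf and adjust by those readings. Check that 20 plates plus spares fit in each, stacked no more than three or four high. Cover both doors with foil and turn off any interior lamps. Hours of blue light can switch off even a C450A activator, so a bright room might leave the 37 °C plates pale too, and sunshine can also warm them. In the rehearsal, with the foil on, confirm that purple is obvious by 24 hours, as chromoproteins can be slow to colour.

Pour about 60 LB plates with the appropriate antibiotic and any required inducers that week. Streak from the frozen stock three days before class, then prepare one starter plate per bench from a colony you have seen turn purple, since colourless mutants can take over. Grow the starters at 41 °C if they tolerate it, so students begin with pale cells. Switch the incubators on the night before.

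Give students a template with three sectors for the test strain, an always-purple strain and an empty-vector strain, all with the same resistance. The purple control shows that pigment can still form at 41 °C, and the empty vector defines pale. If you can't get these, the same strain at both temperatures still makes a good demo. Demonstrate a simple zigzag with a fresh loop per sector, have them label the bases, and load all the plates together, upside down.

In session two, have them score growth and colour separately against white paper, so poor growth isn't mistaken for switching off. Keep lids on, have everyone wash their hands, and autoclave the plates afterwards. Finally, grow a few spare sets two or three days early and refrigerate them, so that every pair has something to interpret even if their colour is slow.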